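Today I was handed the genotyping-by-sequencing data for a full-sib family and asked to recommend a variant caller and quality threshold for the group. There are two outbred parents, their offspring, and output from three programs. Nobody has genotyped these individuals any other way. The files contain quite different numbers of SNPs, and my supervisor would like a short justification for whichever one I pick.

My first thought is to intersect the files and check the markers that segregate. But what would that discard? If a program invents heterozygotes, most of the damage lands on monomorphic sites, which become rare-allele SNPs in its file. I would throw away the evidence and might declare a tie despite a tenfold or larger gap in spurious sites. Demanding GQ 99 won't save me, since a biased caller can be confidently wrong.

So I need each whole output, with inheritance as my reference. I'll drop unrelated and poorly sequenced individuals, repeats, and sites fixed for the alternative allele. After masking low-GQ calls, I'll require about 80% of individuals called per site.

Can I classify sites from the parents? Their calls can fail too, so the family is safer. With n called individuals, I'll take heterozygosity as Ho = heterozygotes/n and minor allele frequency as MAF = minor allele copies/(2n).

Below Ho 0.2, I'll assume AA×AA and count every minor-allele carrier as wrong. That is where I expect the big difference. Between 0.2 and 0.8, MAF up to 0.37 gives AA×Aa, where I count minor-allele homozygotes and inconsistent parents. Higher MAF gives Aa×Aa, where I count homozygous parents. Above Ho 0.8, I have AA×aa and count homozygous offspring and heterozygous parents, remembering that this class flatters an overcaller.

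GQ isn't comparable across programs, so I'll sweep it. Yield will be the calls in the two middle classes. I'll plot monomorphic and mappable errors separately against yield, plot AA×aa errors against that class's calls, and choose at equal yield.

For mapping, I'll pass on sites with consistent parents and Ho around 0.4–0.6, wider if the family is small. I should see Ho clusters near 0, 0.5 and 1, mappable MAF peaks near 0.25 and 0.5, and linkage groups matching chromosomes. My report must admit that false heterozygotes in offspring at mappable sites remain invisible.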